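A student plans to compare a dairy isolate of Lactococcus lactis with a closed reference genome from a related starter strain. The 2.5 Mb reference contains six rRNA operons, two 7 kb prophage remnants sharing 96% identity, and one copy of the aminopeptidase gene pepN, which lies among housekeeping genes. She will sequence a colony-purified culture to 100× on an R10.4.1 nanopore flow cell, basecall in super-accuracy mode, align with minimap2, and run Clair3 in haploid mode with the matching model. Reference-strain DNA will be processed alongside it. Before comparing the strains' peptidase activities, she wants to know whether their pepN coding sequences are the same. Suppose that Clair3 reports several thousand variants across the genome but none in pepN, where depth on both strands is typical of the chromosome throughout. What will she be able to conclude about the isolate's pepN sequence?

An empty stretch in a variant file tells us only that the caller found none of the differences it can detect. We therefore need to ask whether it worked at pepN, and what it could have missed.

The thousands of calls elsewhere show that the pipeline detects differences, and normal depth on both strands rules out a lack of data. The rRNA operons and prophage remnants might confuse some alignments, but pepN is a single copy gene in unique surroundings, so they are irrelevant here. Nanopore errors at homopolymers and methylated bases are possible, although with this chemistry and depth they are unlikely to hide a real change. The reference strain DNA should also expose errors in the reference itself. Substitutions and small indels are therefore very unlikely.

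Calling the sequences identical takes a further step, because Clair3 is a small variant caller. Could a large change leave depth looking normal? A deletion would produce a dip, and a duplication a rise, so the coverage argues against both. Now imagine a 1 kb insertion sequence landing inside pepN. Every reference base is still present and still covered. Minimap2 records the extra DNA as a long insertion, or clips or splits the reads at that point, and Clair3 may report nothing. At most, depth would change over a few bases at the junction.

This is a realistic risk, since dairy lactococci carry many mobile insertion sequences. Having housekeeping neighbors offers no protection, and cells can survive without PepN. Such an insertion would probably abolish the very activity she intends to compare.

From the stated result, she can conclude with high confidence that pepN has no small variants, but not yet that it is identical. Her existing reads can settle the matter. She should inspect those covering pepN and both flanks for a shared long insertion or clipping point. If they run through uninterrupted, as is most likely, she can report that the coding sequences are the same.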